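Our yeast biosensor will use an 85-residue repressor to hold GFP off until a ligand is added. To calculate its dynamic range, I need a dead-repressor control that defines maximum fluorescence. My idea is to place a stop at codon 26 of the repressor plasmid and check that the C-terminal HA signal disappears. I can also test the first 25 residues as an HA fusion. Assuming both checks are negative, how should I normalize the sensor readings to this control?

Loss of a tagged band does not guarantee loss of repression. In human cells, a Puumala virus NSs plasmid with a stop at codon 21 gives no tagged bands and still suppresses an interferon reporter at least as well as wild type. The activity seems to come from the leftover peptide, although a construct encoding a tagged copy has none. Should anything similar occur in your yeast, your supposed maximum would be too low, shrinking the apparent range and inflating every normalized response. Choose the control by its activity first.

1. Retain the codon 26 plasmid with its full downstream sequence and no fusion on the 25-residue peptide.

2. In the same backbone, make a version designed to give no product. Either put a stop at codon 2 or eliminate the initiating ATG and the in-frame ATGs near it. Look for shorter HA-reactive bands, because a later start can still supply protein when only the first is removed.

3. Grow yeast carrying each of these plasmids, the wild-type repressor or empty vector, all without ligand. Read GFP per cell in one run and repeat with independent transformants. This is the deciding comparison. If codon 26 cells are dimmer than no-product cells, that allele still represses, however clean its blot.

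4. Test the HA fusion only alongside the same fragment without HA. Bright cells with the fusion are no reason to disregard dim cells with the actual stop allele.

5. Confirm that the no-product strain resembles empty vector. Then calculate fractional response as (sample − repressed) / (maximum − repressed), where repressed is wild type without ligand and maximum is the no-product strain. The available fold range is maximum divided by repressed, after subtracting autofluorescence from both.

Normalize to the verified no-product strain, and accept codon 26 as an equivalent control only if its fluorescence matches.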